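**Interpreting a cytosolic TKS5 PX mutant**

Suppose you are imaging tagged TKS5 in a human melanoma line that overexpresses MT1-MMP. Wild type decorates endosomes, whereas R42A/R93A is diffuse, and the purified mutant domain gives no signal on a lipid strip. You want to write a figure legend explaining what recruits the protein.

**Cause.** This pattern arises because the two substitutions disable different activities. R42A eliminates strip binding, yet leaves MT1-MMP association intact and lowers recruitment only slightly. R93A spares most strip binding but breaks the association with MT1-MMP that recruitment requires. Combined, they give a blank strip and empty endosomes, inviting you to explain one by the other.

**Action.**

1. Run wild type, R42A, R93A and the double mutant together on strips and in cells.
2. Test each for co-immunoprecipitation with MT1-MMP, both as full-length protein and as isolated PX domain.
3. Quantify intensity in segmented endosomes at similar TKS5 and MT1-MMP levels. Calling cells punctate or diffuse can hide the small R42A defect.
4. Test the lipid separately by treating wild-type-expressing cells with 6 µM SAR405 or vehicle for 15 minutes. PI3P depletion reduces recruitment.

**What to report.** Do not blame lipids for a mutant that still binds them. If you have only the double mutant, write that recruitment needs an intact PX domain and that the lipid contribution remains unresolved.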